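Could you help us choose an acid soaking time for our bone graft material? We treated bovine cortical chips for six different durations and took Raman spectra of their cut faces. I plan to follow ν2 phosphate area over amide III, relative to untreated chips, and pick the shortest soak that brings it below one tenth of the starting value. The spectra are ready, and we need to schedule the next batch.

As acid strips out apatite, your spectra become dominated by matrix, including its shoulder near 393 cm⁻¹. Simple ν2 integration therefore reports mineral even after it has gone, encouraging needlessly long soaks.

Fit 375–500 cm⁻¹ with an organic Gaussian held near 392 cm⁻¹ and four width-limited phosphate Gaussians starting at 420, 430, 450 and 460 cm⁻¹. Build your curve from the phosphate sum only. Never anchor the baseline within 380–410 cm⁻¹, which would erase real mineral signal. Before trusting your cutoff, process a fully EDTA-demineralised chip identically to see what apparent phosphate remains.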